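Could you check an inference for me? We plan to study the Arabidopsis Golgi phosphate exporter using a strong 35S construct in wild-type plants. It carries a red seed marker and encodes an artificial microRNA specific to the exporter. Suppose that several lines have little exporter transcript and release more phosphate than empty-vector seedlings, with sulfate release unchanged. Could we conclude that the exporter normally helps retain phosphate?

A powerful promoter in a test of normal function does make me pause, since proteins made in bulk can act in ways that they otherwise wouldn't. The receptor P2Y1, when too abundant, recruits its partner arrestin without stimulation, masking its response to drugs. An overproduced Golgi exporter can likewise mislead, raising efflux as much as a knockout does, probably through stray copies at the cell surface.

For that to happen, the cell must make extra transporter. Your promoter makes a silencing RNA, and so provides no transporter to go astray.

You could therefore draw the ordinary conclusion. Increased release would agree with the knockout's behaviour, in which phosphate apparently stays in the Golgi lumen and leaves by secretion, and unchanged sulfate would argue against general leakiness. Go ahead, and report it as a loss-of-function result.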